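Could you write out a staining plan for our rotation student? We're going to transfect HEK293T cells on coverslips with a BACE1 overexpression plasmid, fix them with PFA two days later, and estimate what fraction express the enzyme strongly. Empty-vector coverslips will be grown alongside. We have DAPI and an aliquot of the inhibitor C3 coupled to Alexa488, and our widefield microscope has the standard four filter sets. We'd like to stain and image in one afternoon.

Most people would simply fix the cells, add the probe they have, wash and image, and that is the right plan here.

The dye on C3 does matter. The Alexa647 conjugate is over 100 times less potent than the Alexa488 and Alexa568 versions, and although it labels live overexpressing cells, it fails on cells already fixed with PFA. Your aliquot carries Alexa488, which stains fixed BACE1-overexpressing HEK293T cells, so your student can go straight to the experiment.

1. Prepare HBS containing 150 mM NaCl, 3 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 10 mM HEPES and 10 mM glucose, and adjust it to pH 7.4.
2. Dilute Alexa488-C3 to 100 nM in HBS. Make enough for every coverslip in one tube, and keep it out of the light.
3. Remove the culture medium and fix the cells in 4% PFA for 15 minutes. Pipette against the wall of the well, since HEK293T cells detach easily.
4. Wash three times with PBS.
5. Cover the cells with the probe solution and leave them for 15 minutes at room temperature.
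6. Rinse twice with HBS, counterstain with DAPI as you normally do, and take the coverslips to the microscope in HBS.
7. Set the green exposure on a BACE1 coverslip so that the brightest cells do not saturate. Keep that setting for all samples, including the empty-vector ones.
8. Choose several fields per coverslip while looking only at DAPI, so that bright green cells don't steer the selection, and capture both channels.
9. Use the empty-vector images to set one green intensity threshold clearly above background, and apply it to every field.

For each coverslip, divide the number of cells above the threshold by the number of nuclei, and report that as the fraction expressing BACE1 strongly.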